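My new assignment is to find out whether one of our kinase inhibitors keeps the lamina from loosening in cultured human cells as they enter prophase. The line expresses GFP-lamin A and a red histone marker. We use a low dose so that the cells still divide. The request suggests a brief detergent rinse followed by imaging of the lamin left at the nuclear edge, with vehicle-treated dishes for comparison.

A dose that permits division probably leaves a fair amount of lamin phosphorylation. That could be enough for detergent to remove the protein even if its movement off the rim is impaired. From the rinse alone, I might wrongly call the compound inactive.

I therefore need unrinsed dishes as an experiment in their own right. I will stage cells by chromatin and use only those whose envelopes have not broken down. Each nucleus gets one confocal midplane, with interior signal clearly above background, because projecting a stack would put rim fluorescence in the middle. My score is (mean rim − background)/(mean interior − background). Dividing the average prophase score by the average interphase score gives one value per independent culture, which I will compare between drug and vehicle.

I am borrowing this logic from sparse evidence in worm gonads. A pilot must show that vehicle gives a value below 1, and its variance will set my replicate number. A drug-induced rise toward 1 would then indicate impaired redistribution, even with unchanged extraction.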